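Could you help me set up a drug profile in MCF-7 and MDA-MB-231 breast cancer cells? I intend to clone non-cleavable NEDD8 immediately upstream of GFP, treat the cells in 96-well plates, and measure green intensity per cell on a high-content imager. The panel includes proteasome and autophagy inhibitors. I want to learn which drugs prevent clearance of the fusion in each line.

Put a SIINFEKL spacer between NEDD8 and GFP before you order the construct. In mouse EL4 cells, the direct junction makes the fusion so dim that protein can double with no visible gain, and an active drug looks inactive. The spacer gives those cells a much stronger response to MLN7243 without sacrificing fast degradation. Your human lines may or may not behave alike, so test each one.

Plate your reporter alongside a known fluorescent, destabilized GFP that is degraded through ubiquitination. Give both 10 µM MLN7243 or DMSO for 3 h, image them, and lyse the same cultures for a GFP blot within its linear range. Divide the increase in fluorescence by the increase in protein for each construct.

You want intact fusion building up near 36 kDa, with a ratio close to the control's. If the ratio is several times lower, or free GFP near 28 kDa dominates, profile that line by blot while you rework the junction.

Use the imager for each line that passes, and blot the apparently inactive treatments before dropping any drug.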